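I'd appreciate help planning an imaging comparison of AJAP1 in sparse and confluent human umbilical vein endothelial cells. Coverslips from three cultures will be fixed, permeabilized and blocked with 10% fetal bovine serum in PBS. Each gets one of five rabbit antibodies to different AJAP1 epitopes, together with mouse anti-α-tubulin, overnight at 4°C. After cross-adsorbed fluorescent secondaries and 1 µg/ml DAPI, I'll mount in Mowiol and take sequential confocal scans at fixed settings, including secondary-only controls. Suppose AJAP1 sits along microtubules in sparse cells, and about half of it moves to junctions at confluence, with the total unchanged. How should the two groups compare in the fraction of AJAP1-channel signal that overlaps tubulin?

My first question is whether the antibodies could be seeing the cytoskeleton itself. Secondary-only controls would miss that, but five antibodies against different epitopes are unlikely to share a cross-reaction strong enough to dominate. Each is used separately, so an outlier should stand out. Cross-adsorbed secondaries and sequential scanning also limit false overlap.

Next I consider the handling. Cold depolymerizes microtubules, but these are already fixed before the overnight incubation. Serum block, DAPI and Mowiol should not shift fixed protein or favour either group. Detergent could extract membrane-bound AJAP1, but it would have to strip much of the junctional pool to erase the difference, which is unlikely after adequate crosslinking fixation.

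Finally, microtubules approach junctions, and confocal resolution is roughly 250 nm laterally, so some relocated AJAP1 will overlap tubulin by chance. In flat endothelial cells with relatively few microtubules at their borders, I expect that to soften the contrast only moderately.

I therefore expect a clearly lower overlapping fraction in confluent cells, around half the sparse value or somewhat above. As a rough illustration, 80% might fall to 45–55%. I would use the background-subtracted Manders fraction of AJAP1 intensity within the tubulin mask, including the cell borders in the analysis.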